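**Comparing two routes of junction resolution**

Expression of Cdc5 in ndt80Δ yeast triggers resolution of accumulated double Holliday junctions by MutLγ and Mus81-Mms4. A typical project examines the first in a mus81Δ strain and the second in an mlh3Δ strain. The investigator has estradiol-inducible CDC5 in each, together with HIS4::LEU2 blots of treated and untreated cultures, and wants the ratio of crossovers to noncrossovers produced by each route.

Reliable ratios require that background recombination has ended before induction. Arrested cells continually form new breaks, and activated nucleases probably cleave young intermediates otherwise destined to become noncrossovers. Subtracting an untreated culture can therefore make an unbiased route appear crossover-specific.

Build both strains in a Rec104-FRB anchor-away background. When 80–85% of cells are fully synapsed, at roughly seven hours, halt breakage with 1 µg/mL rapamycin. After about an hour, sample and add 4 µM β-estradiol. A parallel culture given only rapamycin must show a plateau in junctions and both products. If it does not, verify depletion and induce later.

Measure products as percentages of lane signal in XhoI/NgoMIV digests. Within each induced, rapamycin-treated culture, the ratio is the crossover increase from induction to twelve hours divided by the corresponding noncrossover increase.

With comparable Cdc5 expression, expect crossover bias from MutLγ and about 1:1 from Mus81-Mms4. Late noncrossovers can also arise through Top3 without nuclease cleavage, and duplicate measurements at one hotspot cannot establish small differences.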